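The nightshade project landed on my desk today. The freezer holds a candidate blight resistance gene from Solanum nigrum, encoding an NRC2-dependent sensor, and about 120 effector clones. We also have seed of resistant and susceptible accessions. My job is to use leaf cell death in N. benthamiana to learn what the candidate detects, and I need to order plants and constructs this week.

A sensor like this kills cells through a helper, and helpers from another species can be set off by it even when no effector is there. In ordinary N. benthamiana I could therefore see death everywhere and throw away a good gene. I would be tempted to blame overexpression, but a gentler promoter may leave the problem intact. What I need is control over which helper is in the leaf.

I will order nrc2/3/4 and wild-type seed, and clone the nightshade NRCs and their N. benthamiana equivalents behind 35S.

My first infiltration is the candidate alone in both backgrounds. Should it prove quiet and functional in wild type, I can carry on there. Should it kill only wild type, the resident helpers are implicated and all further spots go into the knockout. Supplementing wild type with nightshade NRC2 would leave the cause untouched.

Next comes the choice that matters most. In the knockout I will express each helper with and without the candidate, beginning with nightshade NRC2. The N. benthamiana versions will show which one brings the unwanted death back. I will accept a donor helper only if both spots remain green and it works with a known compatible sensor and effector. Even a donor NRC can fail this test. Evidence on how often or why mismatches occur is thin, so my pilot has to decide.

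If our nightshade tolerates agroinfiltration, I will run the library there first and keep effectors that kill resistant but not susceptible accessions.

Then I will mix candidate, chosen helper and a single effector for every knockout test spot, starting at OD600 0.2, and score three days later. Candidate plus helper must stay green, while the known pair plus helper must die. Each hit gets repeated with an unrelated sensor and the same helper, where it should do nothing.

Finally, I will need infection tests on stable transformants, because recognizing an overexpressed effector does not establish protection.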